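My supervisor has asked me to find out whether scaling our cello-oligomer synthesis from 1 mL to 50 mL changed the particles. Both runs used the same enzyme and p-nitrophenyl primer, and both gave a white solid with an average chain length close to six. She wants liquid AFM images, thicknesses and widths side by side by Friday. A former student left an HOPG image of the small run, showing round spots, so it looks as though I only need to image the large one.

I cannot use that old image as my baseline. Round spots are how this material tends to look on graphite, where it is soft and the tip follows it badly. On mica it presents as stiff sheets. If I changed supports for the large run alone, I could blame the scale-up for a difference caused by the surface. If I stayed with graphite, I would be comparing two unreliable sets of widths. Matching heights would not rescue either comparison, because both surfaces give roughly the expected thickness. Both runs must go on mica.

On Wednesday afternoon I will prepare each at about 4 mg/mL in water. Each gets its own newly cleaved, unmodified piece of mica, with 60 µL spread over about 1 cm², followed by 16 hours of air-drying at room temperature. I will not improvise a dilute, undried version, as that route is unproven.

On Thursday I will give both a deionised water rinse and blow the drops away gently with carbon dioxide. I will edge them with nail polish, let it set, and mount each in turn under about 220 µL of 50 mM sodium acetate, pH 5.0. I need tapping mode, a lever of about 0.25 N/m with a 5 nm tip, and a force too low to drag anything.

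Only sheets clear of their neighbours count, and each gets several height profiles. Should either field be overcrowded, I will remake both at the same lower loading. I anticipate about 4 nm, from half a nanometre per unit plus the label. If the large run gives 8–10 nm, I must consider paired sheets as well as longer chains. Before recording a width, I will check trace against retrace and scan again. Phase goes in as secondary evidence, because it mixes adhesion with rigidity.

On Friday I will present these as mica-bound sheets that were dried and rehydrated, with the effect of drying unknown. Little quantitative work backs the choice of support, but setting my small-run image beside the old one will give me a rough check.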